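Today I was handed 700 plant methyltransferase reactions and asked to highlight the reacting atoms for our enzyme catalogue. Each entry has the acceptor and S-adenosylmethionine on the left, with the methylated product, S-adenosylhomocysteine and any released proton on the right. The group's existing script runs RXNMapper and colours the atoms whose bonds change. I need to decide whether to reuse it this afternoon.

I would hesitate if these were bare substrate–metabolite pairs. An added methyl would then have no source, and RXNMapper might borrow an existing carbon, giving me false sites. There I would start from maximum common substructure alignment. But my entries include the donor and its spent form, so they balance and the new carbon is accounted for. The mapper's poor showing on incomplete records gives me no reason to switch. I will run the existing script on the full equations, do my usual spot check and add the highlights to the catalogue.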